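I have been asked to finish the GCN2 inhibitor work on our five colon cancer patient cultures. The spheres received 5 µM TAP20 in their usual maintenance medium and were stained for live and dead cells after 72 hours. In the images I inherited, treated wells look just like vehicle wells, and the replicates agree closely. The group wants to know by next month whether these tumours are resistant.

First I must repeat the dosing with and without Y-27632. Our maintenance recipe includes this ROCK inhibitor to keep cells alive, and it can erase the core death that GCN2 inhibition otherwise causes within three days. Every replicate shared it, so their agreement cannot reassure me.

I will allow about three days for compact spheres to form, wash out the supplement, and give each culture four arms: vehicle, TAP20, vehicle plus Y-27632, and TAP20 plus Y-27632. Withdrawal alone must be tolerated, with size and compaction comparable throughout. The medium stays rich, because compact spheres create their own nutrient gradients.

At 72 hours I will stain live and dead cells and outline cores and rims separately. Corrected dead-cell fluorescence is integrated density − (object area × mean background). Each drug arm gets compared with its own vehicle, and killing seen only without Y-27632 indicates masking. Cleaved caspase-3 will show whether that death is apoptotic.

I also need everyone's TP53 status and a responsive TP53 wild-type spheroid control. Killing seems to need functional TP53, so mutant cultures may remain negative.

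For any that stay negative, I will check that TAP20 blocks starvation-induced ATF4. Glutamine restriction is only exploratory, since labs disagree on whether GCN2 inhibition then kills or protects. If I try it, I need a starved vehicle arm, an eye on both directions, and knockdown confirmation.

Growth gets a separate measurement. GCN2 can support proliferation in fed cells without ATF4, and inhibitors differ here, so I will check that by knockdown too.

The evidence for masking is thin, results vary between labs, and no washout time is established. My four arms must show whether it applies to us. Until then, I will report "no killing detected in the presence of Y-27632; sensitivity undetermined."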